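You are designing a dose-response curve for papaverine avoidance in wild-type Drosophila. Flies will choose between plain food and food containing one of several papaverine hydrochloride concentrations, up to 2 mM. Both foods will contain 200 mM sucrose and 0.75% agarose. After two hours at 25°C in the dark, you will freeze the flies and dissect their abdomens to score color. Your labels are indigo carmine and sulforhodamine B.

**1. Should each dose be tested in both colors?**

No. Papaverine-containing food appears to lessen the visibility of indigo carmine as time passes. Were that blue lost, papaverine-only feeders would be counted as unfed and mixed feeders as plain-only, raising the apparent avoidance at any affected dose. Half of that error would survive averaging with the opposite arrangement.

**2. How can you tell whether your own food is affected?**

Make blue droplets from one batch, with and without 2 mM papaverine, since that is your highest dose. Photograph them fresh and again after your usual storage and assay time. Weaker blue with papaverine means the food is affected. The photographs do not test for loss inside the gut.

**3. Which plates should you prepare?**

At every dose, put 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain food. Dye preference is then confounded with avoidance, so estimate it on plates of red versus blue sucrose, and plot those as the curve's zero-dose point.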